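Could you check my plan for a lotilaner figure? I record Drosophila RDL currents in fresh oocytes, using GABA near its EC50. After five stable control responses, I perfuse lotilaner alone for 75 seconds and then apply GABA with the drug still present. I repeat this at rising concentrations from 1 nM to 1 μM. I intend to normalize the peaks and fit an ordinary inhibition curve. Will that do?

Yes, it will. Lotilaner can enlarge the first response when it reaches unexposed receptors together with low GABA. Your cells receive the drug alone for 75 seconds beforehand and are tested near EC50, so you should expect straightforward inhibition.

Calculate 100 × test peak / last control peak at each concentration. Plot these percentages against log concentration, and fit the remaining response as 100 / [1 + (concentration / IC50)^h], where h is the Hill slope. Report the IC50 together with your GABA concentration and preincubation time.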